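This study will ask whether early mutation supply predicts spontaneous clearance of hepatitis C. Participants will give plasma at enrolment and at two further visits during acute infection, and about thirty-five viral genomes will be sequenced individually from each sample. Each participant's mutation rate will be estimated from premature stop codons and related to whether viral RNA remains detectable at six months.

Stops will be indexed by participant, visit, position and sequence context, then screened for host editing, including G-to-A changes at tryptophan codons. Screening comes first because editing yields identical stops independently, as at APOBEC3 sites in HIV-1 cellular DNA. Flagged sites will receive their own rate, and their copies will be merged only where ancestry is supported, for example by shared rare mutations outside editing contexts.

Every other distinct stop will contribute one event per participant across all visits. Acute hepatitis C can carry the same stop in several genomes over time, and at this sampling depth ordinary polymerase error is unlikely to produce it twice. Scoring each copy could therefore mistake the persistence of one mutation for a greater mutation supply.

Rates will equal events divided by stop-generating opportunities sequenced at unflagged sites. They will probably run high, since reverse transcription errors and singly sampled inherited stops remain. Because an accuracy benefit from merging has yet to be shown, unmerged results will accompany them. The primary clearance model will use the merged rate.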